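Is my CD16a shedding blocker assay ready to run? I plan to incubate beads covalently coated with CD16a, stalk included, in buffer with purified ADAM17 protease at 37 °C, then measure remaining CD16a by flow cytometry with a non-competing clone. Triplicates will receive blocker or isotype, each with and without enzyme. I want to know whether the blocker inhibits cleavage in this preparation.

Best answer: You are reading cleavage from the amount left over, which can go wrong when something else adds or removes the same molecule. That is probably why, in mice, tumour NK cells and macrophages can show reduced CD16a with cetuximab and a working blocker. In vivo, one measures blood NK cells instead, where cetuximab causes a loss and the blocker prevents it.

But those competing processes require living cells. Your beads cannot synthesise receptor, internalise it or respond to cytokines, so the enzyme-dependent loss reflects cleavage.

Run it as written. Express each enzyme-treated sample as a percentage of its matching enzyme-free control. If the isotype beads lose signal and the blocker beads retain more, conclude that the blocker inhibits cleavage.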